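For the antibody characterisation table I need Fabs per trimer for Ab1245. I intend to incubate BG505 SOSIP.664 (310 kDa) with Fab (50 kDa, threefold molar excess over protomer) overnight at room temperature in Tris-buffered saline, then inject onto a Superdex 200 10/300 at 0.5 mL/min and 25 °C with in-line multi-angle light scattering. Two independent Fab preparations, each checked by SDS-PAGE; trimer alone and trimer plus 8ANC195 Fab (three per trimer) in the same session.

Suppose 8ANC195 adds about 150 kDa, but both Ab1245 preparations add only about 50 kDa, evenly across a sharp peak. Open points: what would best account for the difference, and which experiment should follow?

The best explanation is that Ab1245 binds one Fab per trimer, with the first Fab preventing binding at the other two sites. The next experiment should be single-particle cryo-EM of the complex.

The masses, about 360 kDa against 460 kDa for 8ANC195, correspond to one and three Fabs. Could Ab1245 load three and lose two during the roughly 20 minutes on the column? Ongoing dissociation should give a broadened or trailing peak with mass falling across it. Three equivalent sites would have no reason to stop emptying at exactly one, so a sharp, uniform peak makes that unlikely. Overnight incubation with ninefold Fab over trimer, reproduced with two preparations, argues against insufficient Fab, and 8ANC195 shows that the trimer and measurement can register full occupancy.

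The bound Fab probably either obstructs the symmetry-related sites, as it would near the threefold axis, or changes their conformation. A reconstruction without imposed symmetry should locate the epitope and distinguish these possibilities. The table entry is one Fab per trimer by SEC-MALS.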